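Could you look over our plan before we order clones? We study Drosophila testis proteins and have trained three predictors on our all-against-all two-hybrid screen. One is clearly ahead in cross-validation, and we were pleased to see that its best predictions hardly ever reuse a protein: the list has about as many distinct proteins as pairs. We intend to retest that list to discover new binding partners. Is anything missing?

Having about one protein per pair is just what a list of self-pairs would give you. Count the rows in which both identifiers match, for all three models. Self-interactions are far denser than other interactions, so favoring them can win cross-validation, and your retest would confirm real homodimers without revealing partners. Remove self-pairs and training pairs from the candidates, remove self-interactions from the held-out positives, and compare precision on newly drawn lists of equal length. Assess homodimer prediction separately. Order clones for whichever model leads on pairs of different proteins.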